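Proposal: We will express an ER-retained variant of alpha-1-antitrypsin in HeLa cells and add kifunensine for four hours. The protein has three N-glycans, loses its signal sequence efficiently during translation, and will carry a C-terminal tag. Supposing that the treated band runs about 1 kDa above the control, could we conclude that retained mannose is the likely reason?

Review: You would be inferring a chemical change from mobility, which misleads when different forms travel together and are taken for the expected one. Histone H1 with a tiny piece clipped off, for example, can run with intact H1 and hide a protease's activity.

Such confusion requires a rival form of similar size. EDEM1 has one, because its signal sequence comes off slowly and weighs about as much as the retained sugars. After prolonged kifunensine, overexpressed EDEM1 stays shifted even without N-glycans, possibly through delayed cleavage.

Your protein is cleaved efficiently as it is made, so it has no comparable pool of precursor. The predicted shift, about two mannoses per glycan, also suits the drug's known action. Run the control and treated samples in adjacent lanes as proposed, and give retained mannose as the leading explanation.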